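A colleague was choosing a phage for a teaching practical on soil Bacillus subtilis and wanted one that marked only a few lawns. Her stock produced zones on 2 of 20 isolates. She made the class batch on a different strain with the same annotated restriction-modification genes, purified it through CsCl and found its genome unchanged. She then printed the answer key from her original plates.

Spot the class batch beside the original on all 20 isolates, at equal titre and in triplicate, and write the key from those plates. Changing the producing strain can move the range severalfold, so two positives could become as many as fourteen. Her checks give no assurance, because DNA methylation, the suspected cause, survives CsCl, escapes ordinary sequencing and cannot be inferred from matching restriction-modification genes. How often large shifts occur in Bacillus is uncertain, so each key should name the strain that produced the tested batch.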